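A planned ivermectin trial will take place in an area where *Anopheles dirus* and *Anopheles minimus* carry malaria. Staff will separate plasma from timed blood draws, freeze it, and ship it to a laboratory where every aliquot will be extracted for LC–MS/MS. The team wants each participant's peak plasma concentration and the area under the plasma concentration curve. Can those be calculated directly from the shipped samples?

They can, as we see by tracing what produces the reading.

In a membrane-feeding assay, the reading is mosquito death, which depends on concentration, species and meal. Near the LC50, ivermectin-spiked human plasma kills fewer *An. dirus* and more *An. minimus* than whole blood at the same concentration. Such assays need fresh whole blood. Here, every aliquot goes into an instrument and no mosquito feeds, so neither species nor meal enters the calculation. Plasma is also the very material whose concentration is wanted.

The usual method therefore follows.

1. **Relate signal to concentration.** The ivermectin peak area depends on how much drug is present, how much survives extraction, and how well it ionizes. Add a fixed amount of internal standard to equal volumes of each sample before extraction. Because a suitable standard undergoes nearly the same losses, the ratio R = drug area / standard area largely cancels them.

2. **Calibrate the ratio.** Prepare known concentrations in blank plasma, process them in the same way, and fit R = a + bC over the validated range. Include the routine blanks and quality-control samples.

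3. **Invert the line.** Each sample's concentration is C = (R − a)/b, multiplied by any dilution factor. No red cells have been added, so no hematocrit term belongs here.

4. **Find the peak.** For each participant, take the highest measured C and note its sampling time.

5. **Sum the exposure.** Between consecutive times t₁ and t₂, the area is approximately (C₁ + C₂) × (t₂ − t₁)/2. Add the intervals to obtain the area through the last measurable sample.

Nothing in these steps depends on how lethal a sample would be as a meal. Freeze and ship the plasma as planned, and report the results as plasma concentrations with no mosquito-related adjustment.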